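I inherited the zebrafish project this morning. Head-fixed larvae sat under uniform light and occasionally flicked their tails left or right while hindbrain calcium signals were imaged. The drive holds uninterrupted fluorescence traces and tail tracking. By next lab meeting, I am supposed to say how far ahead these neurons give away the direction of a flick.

Ordinarily I would align to flicks and find where decoding beats chance, but that onset could merely reflect how slowly these signals relax. I would never see the matching states that faded without a flick.

So I'll take past-only windows on a regular clock, labelled left, right or nothing within each horizon. Keeping natural frequencies, I'll ask whether fluorescence lowers held-out log loss, separately for direction and timing.

Shuffling labels won't vet an aligned curve, since those epochs really differ. I'll compare it with simulated traces having matched dynamics and randomly gated flicks at the observed rate.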